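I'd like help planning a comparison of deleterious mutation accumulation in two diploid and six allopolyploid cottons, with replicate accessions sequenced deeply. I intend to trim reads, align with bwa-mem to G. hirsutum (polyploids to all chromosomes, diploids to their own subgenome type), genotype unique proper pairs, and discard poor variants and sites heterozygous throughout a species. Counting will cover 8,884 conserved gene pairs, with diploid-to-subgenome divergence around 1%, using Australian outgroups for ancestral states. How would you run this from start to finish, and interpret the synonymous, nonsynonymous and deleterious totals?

Let's imagine we finish with clean quality metrics and a false excess of deleterious mutations in the polyploids. Which step could have fooled us?

We might first suspect the reference, since diploid reads carrying real differences could fail to align, and replicate accessions would share that bias. But 1% divergence means roughly one or two mismatches per 150-base read, which bwa-mem handles easily. Serious losses need several times that divergence or clustered indels, both uncommon in conserved coding sequence. To fake a selective difference, those losses would also have to favour deleterious over synonymous sites. That is unlikely here.

Next we might suspect reads landing on the wrong homoeolog, which only affects polyploids. The subgenomes differ by a few percent, so most read pairs span several distinguishing sites. Unique pairs and the species-wide heterozygosity filter should remove most of the trouble, while a shared mask stops ambiguous stretches from being counted only in diploids.

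So we can run it as planned. We trim, align, mark duplicates and jointly genotype each subgenome with its diploid, keeping invariant sites. We apply your filters and retain positions in the 8,884 pairs that are callable in every species. We assign ancestral states where the Australian outgroups agree, classify coding changes, and score deleteriousness from cross-species conservation, always from ancestral to derived allele. Then we count derived alleles per accession, including fixed ones, comparing At with the A diploid and Dt with the D diploid, and bootstrapping over genes. Synonymous totals give our baseline and should be broadly similar within each comparison. A proportionally larger nonsynonymous excess, strongest at deleterious sites, would support weaker purifying selection in polyploids, whereas equal inflation of all classes suggests mutation rate differences. These totals describe predicted burden rather than fitness, and our six polyploids share one origin.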